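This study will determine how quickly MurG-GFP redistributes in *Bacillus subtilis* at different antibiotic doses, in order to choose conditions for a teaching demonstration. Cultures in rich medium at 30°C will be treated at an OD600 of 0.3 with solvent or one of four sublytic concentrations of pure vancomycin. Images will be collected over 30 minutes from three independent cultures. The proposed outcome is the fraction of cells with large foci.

Large foci are ambiguous when a compound's action is unknown, because depolarization can cluster fluid membrane domains and concentrate MurG just as lipid II binders do. Distinguishing those causes requires scoring the remaining signal. Here the only drug is vancomycin, whose target is established, and no mechanism is being inferred.

We will therefore use the proposed outcome. We will fix a size and brightness threshold in advance, count positive cells among those retaining phase density, and plot the fraction against time for each dose, treating cultures as replicates.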